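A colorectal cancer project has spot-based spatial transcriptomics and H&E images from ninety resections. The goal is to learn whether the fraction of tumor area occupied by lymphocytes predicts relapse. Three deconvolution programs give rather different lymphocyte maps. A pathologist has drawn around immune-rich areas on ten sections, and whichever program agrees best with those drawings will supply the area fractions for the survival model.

The survival model inherits the choice of program, so start with how the reference is made. A pathologist scans a section and draws around what they notice. A spot can therefore be unmarked because it lacks lymphocytes or because its whole infiltrate was passed over.

Suppose a fraction c of truly positive spots is outlined. A perfect detector finds all the positives, but only that fraction earns credit, so its average precision is about c.

Now let f be the fraction of unmarked spots that are truly positive. AUROC is the chance that a marked spot outranks an unmarked one. The detector always wins against true negatives and wins half the time against omitted positives:

AUROC ≈ (1 − f) + f/2 = 1 − f/2.

A program that shares the pathologist's omissions escapes this penalty. It could win and then understate infiltration in the cohort.

Omitted positives should look infiltrated to a fresh reader, whereas false positives should look like ordinary tissue. That difference gives the procedure.

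1. Regard all unmarked spots as unverified, even on sections without drawings. Map each program beside an image-only lymphocyte classifier, and look for shared signal outside the outlines.
2. On each section, collect unmarked spots predicted above the upper quartile plus 1.5 interquartile ranges. Pool all three programs' candidates.
3. Add equally many random other spots, plus outlined spots.
4. Have a second pathologist grade shuffled, spot-sized crops from 1 (low) to 3 (high), blind to group and predictions. Fix the positive grade beforehand.
5. Test candidates against random spots with a one-sided rank-sum test. Higher grades that resemble the outlined spots indicate omissions.
6. Score with the original labels, with individually reviewed spots corrected, and with disputed spots excluded.

If the winner changes, the choice is unresolved, so check whether the relapse association holds under each contender. Infiltrates missed by every program can still escape this review.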